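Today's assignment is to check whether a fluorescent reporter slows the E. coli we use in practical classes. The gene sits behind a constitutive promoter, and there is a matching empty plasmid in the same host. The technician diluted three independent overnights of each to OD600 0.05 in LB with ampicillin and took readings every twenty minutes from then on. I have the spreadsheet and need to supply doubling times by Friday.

My first question is whether the empty plasmid makes a fair baseline. It might not if this were a tet-inducible system given anhydrotetracycline at inoculation. That combination can hold back even insert-free cells and mask a protein's cost, which would be a reason to postpone induction until OD600 0.5. But this promoter is constitutive, and the cultures received no inducer. That problem cannot arise here, so I can use the early growth data as they stand.

I will subtract the medium blank, plot ln(OD600) against time, and fit the straight stretch of each curve within the photometer's linear range. Each slope gives a growth rate, µ, and the doubling time is ln(2)/µ. I will compare the three reporter rates with the three empty-plasmid rates, treating each culture as one replicate, and give the difference with a confidence interval.

A quick look under the microscope will tell me whether cell shape is comparable. If it is, and the reporter strain is consistently slower, I will report a growth cost.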